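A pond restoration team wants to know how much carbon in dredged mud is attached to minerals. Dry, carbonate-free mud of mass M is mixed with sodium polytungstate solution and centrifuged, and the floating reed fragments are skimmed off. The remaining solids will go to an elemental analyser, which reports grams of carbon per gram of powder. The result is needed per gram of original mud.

Suppose the pellet holds carbon Q in solids H, plus salt S. Dried unwashed, it reads c = Q/(H + S), provided a reagent blank shows no carbon. Weighing it gives W = H + S, so cW/M = Q/M. The salt cancels, and nitrogen works identically.

Washing the sodium-saturated solids mobilises carbon L, leaving (Q − L)/M. In topsoil, three washes cost roughly a tenth of total carbon. For mud the amount is uncertain, but analysing trial washings would reveal it.

Therefore, aspirate, dry unwashed, weigh, grind everything and report cW/M.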